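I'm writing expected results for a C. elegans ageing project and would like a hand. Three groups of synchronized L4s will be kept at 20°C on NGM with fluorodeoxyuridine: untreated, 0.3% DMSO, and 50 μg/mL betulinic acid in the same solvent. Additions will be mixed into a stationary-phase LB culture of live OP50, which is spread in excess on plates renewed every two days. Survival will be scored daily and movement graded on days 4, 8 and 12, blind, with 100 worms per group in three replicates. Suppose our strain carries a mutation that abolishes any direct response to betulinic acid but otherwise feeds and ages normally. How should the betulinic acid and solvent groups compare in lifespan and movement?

With the direct response gone, I need to ask whether betulinic acid could still reach the worms indirectly through their live food. If it killed or suppressed OP50, it might reduce bacterial colonization or restrict feeding, and the mutation would block neither effect. But this bulky, hydrophobic triterpene has little activity against E. coli, whose outer membrane is an effective barrier. The culture is also already at stationary phase, supplied in excess and renewed every two days. A meaningful food shortage would require a large loss of bacteria, which I don't expect.

I also wonder whether the bacteria could convert the compound into something active, or change their own metabolism enough to affect ageing. That isn't strictly excluded, but nothing here points to it. DMSO and fluorodeoxyuridine are shared by the two groups, so their own effects should cancel.

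I would therefore write that the betulinic acid and solvent groups should have essentially overlapping survival curves, with similar mean and median lifespans. Movement should decline from day 4 through days 8 and 12 at the same pace in both, with no consistent treatment difference across replicates. The untreated group should be close to them as well.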